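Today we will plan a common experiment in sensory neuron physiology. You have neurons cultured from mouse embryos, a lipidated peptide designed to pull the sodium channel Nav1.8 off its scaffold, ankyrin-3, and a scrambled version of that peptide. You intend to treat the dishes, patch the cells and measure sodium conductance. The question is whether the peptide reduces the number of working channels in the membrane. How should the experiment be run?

The conductance you measure comes from channels that are at the surface at the moment of recording. It reports on anchoring only indirectly, and in these neurons what it reports depends on the state of the cell. In unstimulated embryonic mouse cultures, displacing Nav1.8 from ankyrin-3 gives no detectable fall in conductance. Stimulate with cAMP, and the peptide-treated cells come out roughly a third below the scrambled controls. Knocking down ankyrin-3 has the same requirement. So if you simply treat and patch, you may throw away a good peptide.

Why should cAMP matter? We know that the peptide's effect needs endocytosis, because blocking endocytosis abolishes it. The likely explanation is that cAMP, acting through protein kinase A, delivers extra channels to the surface, and these need ankyrin-3 to avoid being taken back in. It could instead be that cAMP hastens the removal of unanchored channels already there. You do not have to choose between these accounts, since you would run the same experiment under either.

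Here is that experiment. First, give the cultures 30 µM peptide or scramble for 24 hours. Second, and this is the step to underline, give both groups 250 µM 8-Br-cAMP, a cAMP analog that crosses the membrane, for 30 minutes at 37°C just before recording. Third, use whole-cell voltage clamp in 500 nM tetrodotoxin, so that what remains is mainly Nav1.8 current, and determine maximum conductance. Fourth, compare the peptide cells with scrambled controls stimulated identically on the same day. Finally, look at capacitance. It can be higher in stimulated, peptide-treated cells, and a bigger denominator would exaggerate the drop in conductance per picofarad.

Unstimulated dishes are still the right choice for asking what the peptide does to an unsensitized neuron. But to decide whether it works, stimulate both groups and judge it on that comparison.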